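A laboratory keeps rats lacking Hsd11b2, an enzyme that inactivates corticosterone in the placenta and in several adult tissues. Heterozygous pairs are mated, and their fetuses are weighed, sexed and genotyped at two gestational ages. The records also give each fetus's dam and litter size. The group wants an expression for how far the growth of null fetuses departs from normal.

Start from what sets a fetus's weight at one age:

Weight = μ + C + G + L + e.

Here μ is the normal mean, C is the effect shared by all intercross fetuses, and G is the effect of fetal genotype, which is zero for wild types. L and e are random litter and individual deviations. C need not be zero, because a heterozygous mother and mutant placentas might alter the whole litter's hormone exposure.

Nulls average μ + C + G, and their wild-type littermates average μ + C. Subtracting leaves G. However many intercross litters you collect, C cancels.

Recovering C requires a group that averages μ. Therefore, mate wild-type pairs concurrently, using the same colony and matching age and parity. Then:

- G = null mean − wild-type littermate mean.
- C = wild-type littermate mean − mean from wild-type parents.
- The total departure from normal is G + C.

Fit cross, genotype, sex and litter size, with litter as a random effect. Fit each age separately, since effects can reverse. Whole litters share C, so its precision depends mainly on the number of dams. The supporting evidence comes from one mouse gene on one background, so let your confidence interval show whether C matters in these rats.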